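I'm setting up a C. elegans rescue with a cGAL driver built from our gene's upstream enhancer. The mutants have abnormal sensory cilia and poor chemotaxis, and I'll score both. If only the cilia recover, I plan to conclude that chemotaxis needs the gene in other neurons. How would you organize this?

That conclusion could blame missing neurons for a defect your driver causes. In Drosophila, drivers carrying Lgr3's own enhancer fragment R18A01 impair glue spreading and mask its rescue while sparing puparium shape. Whether worm enhancers do this is an open question, so compare otherwise normal, driver-only worms with driver-free siblings, scoring cilia and chemotaxis separately. If carriers are normal, investigate coverage, dose and timing. If they navigate poorly, remove that construct and rescue with an unrelated driver that reaches the same neurons and is harmless alone.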